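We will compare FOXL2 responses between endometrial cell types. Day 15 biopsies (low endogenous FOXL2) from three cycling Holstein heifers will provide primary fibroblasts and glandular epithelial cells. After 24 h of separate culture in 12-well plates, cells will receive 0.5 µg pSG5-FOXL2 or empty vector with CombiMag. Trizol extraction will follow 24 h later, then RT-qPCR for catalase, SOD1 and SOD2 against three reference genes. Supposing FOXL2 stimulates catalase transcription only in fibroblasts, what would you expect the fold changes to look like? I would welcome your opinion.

Primary fibroblasts and glandular epithelial cells may take up plasmid with quite different efficiencies, and RNA from a whole well averages transfected and untransfected cells. As a rough illustration, a fourfold induction in 30% of cells would read as 1.9-fold, and in 10% as 1.3-fold.

Under your supposition, that affects the size of the fibroblast response but leaves the pattern intact. Epithelial catalase would stay flat however well those cells were transfected. Losing the fibroblast signal would take poor delivery or a weak response, and fibroblasts are usually the easier of the two to transfect. Low endogenous FOXL2 leaves room for an increase, 24 hours is reasonable for expression and target mRNA accumulation, and the empty vector controls share any oxidative stress from the magnetic particles.

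I would therefore expect catalase to rise above 1 in fibroblasts and remain near 1 in epithelial cells, each relative to its own empty vector control. The size of the rise cannot be predicted from the design. SOD1 and SOD2 should stay near 1 in both unless FOXL2 also regulates them.

Calculate the fold changes within each heifer and analyse the paired ΔCt values, with three biological replicates. Measuring FOXL2 in the same RNA, after DNase treatment to remove plasmid, will let you show that the unresponsive epithelial cells did express the construct.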